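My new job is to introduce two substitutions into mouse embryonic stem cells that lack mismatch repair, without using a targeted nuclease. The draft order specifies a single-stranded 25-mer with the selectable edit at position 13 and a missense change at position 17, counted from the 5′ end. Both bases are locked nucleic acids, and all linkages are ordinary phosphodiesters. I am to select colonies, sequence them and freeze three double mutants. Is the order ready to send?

With two changes and selection for only one, I need to ask whether the other will come along. The troublesome arrangement has the second change far out on the 5′ arm, around position 5. The oligo is cut internally there, and most selected colonies end up with the original base. For that layout I would want three phosphorothioates immediately 3′ of the outer change.

Counting along this oligo, though, positions 1 to 12 all match the genome. Losing part of that arm removes nothing I am trying to introduce. My missense change lies four bases to the 3′ side of the selected edit, and a locked nucleic acid at position 17 keeps it in most selected colonies. The draft already includes that. Phosphorothioates in the 5′ arm would have no change to protect, so I see no reason to add them or to run a comparison.

I will send the order as written, transfect and select normally, and freeze three clones once the planned sequencing confirms both substitutions.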